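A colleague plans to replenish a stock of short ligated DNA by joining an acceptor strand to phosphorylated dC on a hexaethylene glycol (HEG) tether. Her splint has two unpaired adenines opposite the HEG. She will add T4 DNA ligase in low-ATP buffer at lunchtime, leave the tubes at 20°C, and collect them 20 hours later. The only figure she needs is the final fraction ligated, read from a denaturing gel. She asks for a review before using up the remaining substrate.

The plan is sound. Adenines opposite a tether deserve a second look, because a long unpaired run can nearly abolish ligation. With HEG-tethered dC, six adenines give roughly 10 to 40 times less product than six thymidines, probably because the run stays stacked and holds the junction beyond the tether's reach.

Her spacer is only two bases long, however, and she is collecting overnight. Two adenines start more slowly than two thymidines, but they nearly catch up by six hours, and both reach about 90% by the next morning. Two thymidines would be the default for a new design, but their early lead is of no use to someone who needs only the final yield.

She can proceed as follows.

1. She should combine 3.3 µM phosphorylated substrate with 1.25 equivalents each of her splint and acceptor, which is about 4.1 µM of each.

2. She should confirm that her buffer gives no more than 33 µM ATP in the reaction. The usual 1 mM lowers yield and leaves adenylated intermediate.

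3. She should prepare a small parallel tube with a splint mismatched opposite the dC, to check that joining depends on correct pairing.

4. She should add ligase to 4 µM in both tubes, a slight excess over substrate, and incubate them at 20°C for the planned 20 hours.

5. She should run both samples beside untreated substrate on a denaturing gel, and quantify substrate, product and adenylate. The adenylate runs about one nucleotide above substrate and must not be counted as product. The fraction ligated is the product signal divided by the total of the three.

A redesign would delay the preparation without appreciably enlarging her stock. She should go ahead with the two-adenine splint.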